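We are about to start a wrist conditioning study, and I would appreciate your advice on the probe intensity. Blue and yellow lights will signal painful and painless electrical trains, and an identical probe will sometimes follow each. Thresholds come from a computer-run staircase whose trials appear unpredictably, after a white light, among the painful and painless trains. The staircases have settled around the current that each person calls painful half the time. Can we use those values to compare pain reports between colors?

Most people would start by using the staircase estimate directly, and in your design that is right.

The time to distrust a threshold is when participants have set it with their own buttons. That stimulus can hurt considerably more once a computer delivers it among painful trials, even after aiming below threshold and shortening the train. Losing control, losing predictability and becoming sensitized may all contribute, and repeating the self-adjustment does not fix it.

Your thresholds, however, were measured with the computer already in charge, the order unpredictable and painful trains interleaved. None of those conditions changes at test. Lowering the intensity in advance would only risk making the probe mostly painless.

Keep the estimated current and the pulse train used in the staircase, and give exactly the same probe after blue and yellow. Run your ordinary pilot to confirm that about half the probes hurt overall, and refresh the staircase between blocks to follow drift. Then subtract each person's proportion painful after the safe color from their proportion after the pain-paired color.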